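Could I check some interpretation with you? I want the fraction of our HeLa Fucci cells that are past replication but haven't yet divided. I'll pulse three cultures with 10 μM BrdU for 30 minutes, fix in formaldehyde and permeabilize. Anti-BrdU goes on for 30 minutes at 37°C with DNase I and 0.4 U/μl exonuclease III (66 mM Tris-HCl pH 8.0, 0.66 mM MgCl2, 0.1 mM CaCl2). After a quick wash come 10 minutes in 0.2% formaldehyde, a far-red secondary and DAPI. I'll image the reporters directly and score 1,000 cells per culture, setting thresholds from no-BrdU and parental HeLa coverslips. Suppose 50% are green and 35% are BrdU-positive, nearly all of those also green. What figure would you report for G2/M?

The green Fucci reporter marks cells from early S into mitosis, so green cells without BrdU are the population you want. If that count proved wrong despite clean controls, I would first suspect missed S-phase cells. Your no-BrdU coverslip defines background but can't show that the nucleases exposed BrdU in every replicating nucleus. Missing one in ten would add about four points to G2/M. However, a 30-minute pulse at 10 μM labels HeLa strongly, your buffer supplies the cations both enzymes need, and the quick wash and post-fix help retain the antibody. Misses should mostly be confined to the edges of S phase.

Your parental control likewise can't reveal green fluorescence lost during processing. That would be a serious concern with strong acid denaturation, but formaldehyde and nucleases at pH 8 generally preserve fluorescent proteins. Your result also provides its own check: nearly all BrdU-positive cells are green, and G2 cells carry more reporter than early S cells, so they are unlikely to be missed.

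The remaining error lies at the phase boundaries. Cells that finish replication during the pulse can score as S, and cells past anaphase onset lose their green signal. Each amounts to roughly one or two percent of the culture, partly offset by cells that turn green just before incorporating detectable BrdU.

I would report about 15% G2/M, from 50% green minus roughly 35% double-positive. For the final figure, count green, BrdU-negative cells directly in each culture, which may give slightly more than 15% because a few BrdU-positive cells aren't green. If you want everything up to division, add the non-green anaphase and telophase cells recognizable by DAPI.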